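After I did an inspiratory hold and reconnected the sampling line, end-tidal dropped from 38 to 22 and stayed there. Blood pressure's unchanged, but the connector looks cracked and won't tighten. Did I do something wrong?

Probably not. The cracked connector is almost certainly drawing in room air and diluting the sample. A hold wouldn't cause a lasting drop, and these fittings crack easily.

1. Check chest movement, saturation, airway pressure and expired volume, since the crack may also leak delivered gas.
2. Replace the line, or the adapter if that is what cracked, and make it just finger-tight. The reading should return to about 38 within several breaths.
3. If it stays low, check the water trap, circuit connections, cuff and tube position, then try another monitor and get senior help and a blood gas. Call immediately if saturation or blood pressure falls.

Don't reduce ventilation to chase the 22, and mark those readings as artefact. Next time, leave the line attached during the hold.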